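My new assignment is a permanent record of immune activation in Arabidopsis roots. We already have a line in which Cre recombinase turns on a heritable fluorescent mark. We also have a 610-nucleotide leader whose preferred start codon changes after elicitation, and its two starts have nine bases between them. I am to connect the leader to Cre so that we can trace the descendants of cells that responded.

The natural first attempt is to begin Cre at the second start and add one base to throw the first out of frame. However, some resting ribosomes scan past the first start whatever its frame, and a little Cre could mark a cell forever.

My main decision is to strengthen that first start and lengthen the gap in the same construct. Either measure alone can leave leak. I need not preserve a weak start to protect induction, because elicited bypass can persist with a strong one.

I will keep all 610 nucleotides, since a short fragment may not switch, and leave out the native downstream coding region. Directly before the first start, I will place an adenine-rich consensus context with a purine at −3. Between the starts I will add five histidine codons and one extra base. That gives 9 + 15 + 1 = 25 bases, which three does not divide. Then I will check for accidental starts and for decoy-frame stops before Cre, which could permit reinitiation.

Using a reporter first, I will compare this design with frameshift-only, context-only and spacer-only versions under mock and elicitor treatment. In-frame counterparts will be my positive controls. I want protein to rise while mRNA does not, and I will check background by immunoblot because microscopy can miss traces. If I see leak or poor induction, I will change the spacer three bases at a time and adjust the context.

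Agroinfiltration may itself provoke immunity, so the final judgement belongs to stable lines, where I can count marks in untreated roots.

This recipe rests on qualitative evidence from a single leader with an unknown mechanism, making 15 nucleotides only my opening choice. If our leader proves to depend on an upstream open reading frame or a downstream hairpin, I will preserve it and accept that the recipe may not transfer.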